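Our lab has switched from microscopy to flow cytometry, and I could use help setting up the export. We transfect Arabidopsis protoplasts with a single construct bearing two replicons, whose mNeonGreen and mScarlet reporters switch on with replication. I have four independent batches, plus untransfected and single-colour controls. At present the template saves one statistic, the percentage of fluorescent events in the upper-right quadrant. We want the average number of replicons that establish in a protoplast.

Change the template to save all three fluorescent quadrants. One construct gives equal delivery, yet one reporter may still supply most of the founders. This depletes the upper-right quadrant just as a tighter bottleneck would, and treating the colours as equal can cut your estimate by as much as about half.

1. Gate intact singlets, and use your controls to set compensation and thresholds.
2. Export green-only (G), red-only (R) and double-positive (B) counts for each batch.
3. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G). Each uses cells positive for one colour to ask how often the other failed to establish.
4. Report the total, λ = λg + λr, together with the green share, λg/λ. The mean per fluorescent protoplast is λ/(1 − exp(−λ)).
5. Resample whole batches for intervals, which will be rough with only four. Acquire enough events to populate the sparser single-colour quadrant, because it limits precision.

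This assumes independent Poisson founding and covers only detectable lineages. Check whether uptake is limiting with non-replicating reporters and a tenfold range of DNA.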